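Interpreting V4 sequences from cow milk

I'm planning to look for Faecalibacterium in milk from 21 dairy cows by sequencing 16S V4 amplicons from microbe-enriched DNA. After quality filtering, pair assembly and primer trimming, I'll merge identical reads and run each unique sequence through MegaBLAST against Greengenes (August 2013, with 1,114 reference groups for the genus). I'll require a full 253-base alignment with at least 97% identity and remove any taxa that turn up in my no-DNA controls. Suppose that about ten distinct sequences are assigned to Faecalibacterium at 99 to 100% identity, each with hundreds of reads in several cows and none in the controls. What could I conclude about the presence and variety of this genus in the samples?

The natural reading is that these milk samples contain Faecalibacterium DNA, in several sequence variants shared among cows. Full-length matches at 99 to 100% mean no more than two mismatches in 253 bases, well inside your cutoff. Hundreds of reads in several animals put the signal far above stray reads, and its absence from the controls argues against contamination from the amplification reagents.

The genus name comes from Greengenes, so could an old or imperfect database be supplying the wrong one? That could happen if the true source were missing and your reads settled on a distant best match, or if the matching references were mislabelled. Missing coverage is a poor explanation here, because your sequences are already identical or nearly identical to references, leaving almost no room for a better match elsewhere. Individual annotation errors do occur, but Faecalibacterium was well characterised by 2013, has 1,114 reference groups in your release, and is distinguishable from its neighbours in V4. To overturn the finding, essentially all ten sequences would have to land on wrongly named entries, which is very unlikely. Another database might revise the species or family names, but it should place these sequences in the same lineage.

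The straightforward reading therefore holds. You could conclude that Faecalibacterium DNA is present in the positive cows' samples and report about ten recurring V4 sequence variants, with the read counts and number of cows for each. Describe that variety as sequence variants, since it is not a count of species or strains: one genome can carry differing 16S copies, different strains can share a V4 sequence, and a minor one-base variant of a much more abundant sequence can be a recurring read error. The genus-level detection is secure however those variants are grouped.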